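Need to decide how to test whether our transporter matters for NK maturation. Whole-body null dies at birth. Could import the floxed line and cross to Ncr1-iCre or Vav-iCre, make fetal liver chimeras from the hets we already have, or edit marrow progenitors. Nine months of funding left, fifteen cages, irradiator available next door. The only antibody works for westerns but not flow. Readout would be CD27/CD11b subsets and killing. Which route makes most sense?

I'd make fetal liver chimeras. You have the hets and the irradiator, and could have an answer in about four months, with time to repeat. Importing and two generations of crossing would use seven to nine months before the first experiment. A true null also means the congenic marker identifies knockout cells, so you don't need a flow antibody.

- Use about six cages for timed het matings and order CD45.1 recipients now, assuming your line is on B6. Harvest at E14.5, genotype the same day while the cells sit on ice, and freeze the spares.
- Give recipients two doses of about 5.5 Gy, three to four hours apart, or the facility's validated dose, then 1 to 2 million cells intravenously. One liver supplies several mice. Aim for at least three null and three wild-type littermate donors, since the embryo is your replicate.
- Make both straight chimeras and 50:50 mixes with congenic wild-type fetal liver, ideally CD45.1/2. The mixes test whether a defect is cell intrinsic, while straight chimeras supply cells for killing assays.
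- Bleed at six weeks and analyse marrow and spleen at eight to twelve. Gate on donor CD3-negative NK1.1-positive cells for CD27/CD11b, adding KLRG1, and confirm protein loss by western on sorted donor splenocytes.

For killing, test equal numbers of sorted donor NK cells against YAC-1 targets. Also measure CD107a within each subset, because fewer mature cells can by itself lower killing. Check now that your animal protocol covers irradiation, as an amendment could be the slowest step.

If nulls are scarce at E14.5, edit marrow progenitors with Cas9 RNPs and transplant those, accepting a mixture of alleles that you'll need to quantify by sequencing. Ncr1-iCre is the better route if null cells fail to engraft or you get more funding and want NK-lineage deletion without irradiation. It acts after NK commitment and existing transporter may outlast excision, so if those mice look normal, blot sorted CD27/CD11b subsets to see when the protein is lost. Vav-iCre adds too little over the chimeras to justify the wait.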